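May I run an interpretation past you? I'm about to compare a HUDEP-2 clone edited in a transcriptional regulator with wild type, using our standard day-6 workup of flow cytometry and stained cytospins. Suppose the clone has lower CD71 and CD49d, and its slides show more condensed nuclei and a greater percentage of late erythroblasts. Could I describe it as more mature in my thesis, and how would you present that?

Go ahead and describe it as more mature if that is what you see. Reduced CD71 and CD49d ordinarily indicate a later stage, and your cytospins would be telling the same story by a separate route.

The time to hold back is when the claim rests on those two antigens alone in cells with altered heme or iron metabolism. ALAS2-mutant HUDEP-2 cells are the example to remember: they are heme-deficient and look ahead of wild type by both markers, but behind it by the share of mature cells on slides. You would have extra late forms and tighter nuclei, so there would be no contradiction to resolve and no reason to add special sorting controls for this claim.

For the thesis, show the marker distributions of clone and wild type from cultures grown together. Put the stage percentages in the next panel, with representative fields, and include your usual replicates. Then write that the clone is more mature than wild type at day 6 by both surface phenotype and morphology.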